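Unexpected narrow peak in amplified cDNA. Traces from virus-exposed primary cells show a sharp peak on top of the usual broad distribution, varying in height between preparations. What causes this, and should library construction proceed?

Usually you can proceed, provided the broad distribution and yield look normal. The size of the peak and a mock sample help distinguish the causes.

1. An abundant viral or induced host transcript is likeliest if the peak is absent from mocks and tracks exposure. It mainly costs sequencing depth.
2. An abundant cell-type transcript, such as globin or immunoglobulin, is likely if mocks share it. Improve red cell removal next time if it is globin.
3. Primer or template-switch artefacts usually run below about 200 bp. Repeat the 0.6× bead cleanup, first saving any antibody-tag fraction.

If the peak dominates, make one library and sequence it shallowly to identify the transcript, then sequence deeper or deplete it. Remake only if the broad cDNA is largely missing or degraded.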